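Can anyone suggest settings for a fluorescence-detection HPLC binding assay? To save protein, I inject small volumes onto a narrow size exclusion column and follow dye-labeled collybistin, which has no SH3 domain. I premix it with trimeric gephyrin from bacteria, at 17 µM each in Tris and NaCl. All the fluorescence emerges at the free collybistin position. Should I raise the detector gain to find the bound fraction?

Best answer: Turning up sensitivity is the usual move, but it cannot reveal a complex that does not survive separation. Isolated trimers do not hold collybistin through size exclusion in plain buffer, even with SH3 gone. Change the sample by using gephyrin's roughly 1.2 MDa purification fraction or adding about 17 µM brain lipids in dodecyl maltoside. Doing both works best. Put 0.01% of that detergent in the mobile phase for lipid samples and watch the void, since the assembly runs as though above 5 MDa. Also inject labeled collybistin with lipid alone, because micelles shift its elution.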